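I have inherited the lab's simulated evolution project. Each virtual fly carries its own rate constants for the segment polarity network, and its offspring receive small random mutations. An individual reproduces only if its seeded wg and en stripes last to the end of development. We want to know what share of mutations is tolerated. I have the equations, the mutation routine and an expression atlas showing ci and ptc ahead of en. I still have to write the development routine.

Each individual needs its own starting background. If ci, ptc and their proteins begin at zero, WG can trigger en before the repressor CN accumulates, and I will label workable mutants lethal. Reusing the parent's levels won't do, since mutations shift them. For each genotype, I'll fix EN and HH at zero and find the steady state of ci, CI, CN, ptc and PTC with a root finder. Those values go everywhere except the en stripe, where they stay zero. Scoring identical mutants from both starts will show how much this matters here.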